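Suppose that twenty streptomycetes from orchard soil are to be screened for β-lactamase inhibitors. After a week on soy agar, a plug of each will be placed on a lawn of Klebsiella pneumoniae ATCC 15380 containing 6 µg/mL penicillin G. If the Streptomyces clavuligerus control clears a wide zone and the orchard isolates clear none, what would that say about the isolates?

It would say only that no activity was detected at that dose. Clavulanic acid from S. clavuligerus shows at 6 µg/mL, but the inhibitor activity of soy-grown Streptomyces pratensis shows mainly at 60 µg/mL. The control can therefore work while a producer is overlooked.

Place plugs from each culture on matched plates containing 0, 6 and 60 µg/mL penicillin G, checking that the lawn grows evenly at 60 and that sterile plugs give no zone. A zone that requires penicillin marks a candidate. Score an isolate as negative, for that medium and culture age, only when all three plates show no zone.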